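Anyone monitoring stored algae would assume that a good dark-adapted fluorescence ratio means active photosynthesis. I read today that it can persist with no measurable electron transport. It describes the potential of whatever machinery still fluoresces, without making that machinery work under light.

I also read that gadolinium gives Hydra many more of the actin cups that engulf fluid, but no detectable increase in dye-filled vesicles. The cups may stall, or the dye may be hidden by poor acidification. Either way, both readings stop short of the event of interest, and so can promise more than anyone has shown.

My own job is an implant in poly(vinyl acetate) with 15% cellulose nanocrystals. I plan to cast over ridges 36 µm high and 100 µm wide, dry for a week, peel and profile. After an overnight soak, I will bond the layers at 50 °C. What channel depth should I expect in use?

My groove is like the cup, a structure that has yet to be closed, and its dry profile is like the ratio, taken with no load applied. I should therefore distrust a reading near 36 µm. The resemblance is only logical, and gives me no number.

The known behaviour of this composite does. Cast channels come through soaking and bonding with about 25–50% of their depth, which means 9–18 µm for mine. I will instead press the dried film, still on its mold, at 90 °C for an hour, and section bonded samples to get the real height.

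That won't rescue my width, because even pressed 100 µm channels collapse once implanted. I will redraw the mold at 50 µm, where the limited evidence shows continued delivery.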